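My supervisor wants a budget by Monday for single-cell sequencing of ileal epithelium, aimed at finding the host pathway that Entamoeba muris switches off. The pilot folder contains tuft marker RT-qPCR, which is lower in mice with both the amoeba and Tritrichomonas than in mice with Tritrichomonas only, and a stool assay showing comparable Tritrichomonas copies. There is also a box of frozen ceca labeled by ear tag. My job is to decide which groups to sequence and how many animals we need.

Before pricing anything, I need to know whether these mice had the same stimulus. All I have is stool, which can look unchanged when the cecal population has dropped. If that happened, we would pay to compare strongly and weakly stimulated epithelium, and I could mistake the resulting gene list for a suppressed pathway.

So the frozen ceca come first. I'll extract their contents, run Tritrichomonas ribosomal DNA qPCR with a standard curve, and match copies to tuft expression by ear tag. Then I'll regress expression on cecal burden, group and sex. Should both groups follow one line, I'll propose studying why the protist declines. Should a gap persist at similar burdens, I'll budget for sequencing animals matched on cecal copies.

Could something else stand in? Ileal qPCR fails too often, and a high cecal succinate reading can accompany a weak response, so neither would reassure me.

The case for cecal sampling is correlational and comes from a single strain. I'll put the stool plot beside the cecal one to see whether it holds for us.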